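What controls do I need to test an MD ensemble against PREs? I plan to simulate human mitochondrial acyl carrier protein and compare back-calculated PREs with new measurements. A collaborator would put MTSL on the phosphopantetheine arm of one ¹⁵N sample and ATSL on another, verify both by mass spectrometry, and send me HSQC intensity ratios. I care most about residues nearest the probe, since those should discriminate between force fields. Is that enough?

An intensity ratio assumes that both spectra report the same molecular states and differ only in the unpaired electron. With ATSL on a carrier protein arm, that assumption can fail.

On the polyketide synthase carrier protein mACP9, ATSL makes several amides appear as two peaks of roughly equal height, neither at the apo or holo position. These include the residues with the strongest PREs, which are the kind you care about. Mass spectrometry nevertheless shows a single, correct product. The acetylated head group is required, and the disulfide alone does not do it. Perhaps the arm settles against the protein in two persistent poses, or perhaps the label switches slowly between two isomers.

Given such a pair, you have no clear denominator, and you could end up blaming a force field for a control artefact. Ascorbate-reduced MTSL gives single, holo-like peaks on mACP9. I can't promise that either behaviour carries over to the mitochondrial protein, but I would start there.

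Have your collaborator label with a tenfold molar excess of MTSL for 16 hours at 20 °C, clear away unreacted label, and acquire everything needed in the paramagnetic state. They should then add a fivefold molar excess of ascorbic acid, from a 200 mM stock, straight into that sample and hold it at 25 °C for two hours. DTT and TCEP are unsuitable because they remove the probe. Once the pH is rechecked and the bleached signals have finished recovering, they can repeat the acquisitions.

Also ask for an HSQC overlay against holo protein with no probe, at identical pH and temperature. Look for single peaks at full strength near their original positions, and refuse any reference with doubling, whichever label it carries. Don't treat single peaks as support for a freely swinging arm in your trajectories.

Request MTSL-before-and-after-reduction ratios, and score your simulations against them once that overlay passes.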